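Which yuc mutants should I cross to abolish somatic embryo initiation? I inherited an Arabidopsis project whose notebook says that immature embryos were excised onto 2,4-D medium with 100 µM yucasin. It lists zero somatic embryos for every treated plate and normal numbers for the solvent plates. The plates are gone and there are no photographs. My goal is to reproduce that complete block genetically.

Best answer: You could spend months chasing a block that does not exist. Embryos excised directly onto yucasin can all die, and with no survival record, those zeros are inconclusive however good the solvent plates were.

Before crossing anything, redo the assay. Give every explant its first day on induction medium without yucasin, then move half to the drug and half to solvent. Log growing and bleached, arrested explants alongside embryo numbers. Living explants may show only a partial reduction, which would change the phenotype you should look for in mutants.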